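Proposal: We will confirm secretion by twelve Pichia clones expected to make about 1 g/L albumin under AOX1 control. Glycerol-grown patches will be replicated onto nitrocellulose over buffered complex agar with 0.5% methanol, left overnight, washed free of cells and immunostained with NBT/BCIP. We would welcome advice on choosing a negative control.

Review: Yeast phosphatase is the customary objection, but washing off the cells addresses it. My concern is that the handiest control, an uninduced producer, still contains everything needed to make the signal. Systems turned down seldom stop entirely, and a sensitive test can make much of the remainder. Similarly, clipping one residue from a proteasome docking tail can leave the complex apparently stable, possibly because the rest still grips.

Here, leaving glycerol probably loosens repression, while the membrane collects albumin until the stain saturates. A dark control would persuade you that real secretion was nonspecific staining.

The evidence is thin, but expect that a strong secretor can stain as heavily without methanol as with 1%. Only weak secretion is known to give a visible gradation, around 0.05–0.2%. Please specify an empty-vector strain as the negative control, patch it on every membrane, and develop all membranes equally.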